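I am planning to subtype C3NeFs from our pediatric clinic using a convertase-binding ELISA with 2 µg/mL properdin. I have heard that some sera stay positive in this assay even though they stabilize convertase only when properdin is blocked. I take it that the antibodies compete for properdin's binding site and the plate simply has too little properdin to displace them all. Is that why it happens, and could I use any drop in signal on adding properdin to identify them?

Test each serum's function with and without properdin blockade, since that assigns the subtype whatever the mechanism. Most inhibited sera do stay positive in your ELISA, where properdin lowers binding only partly, and whole-serum assays miss them. Competition is a plausible explanation for their readier loss of binding, but it remains a hypothesis. They might instead contain independent antibodies of low affinity or abundance. A drop alone will not identify them, because independent antibodies lose signal too, less sharply.

Mix patient and normal serum equally and run two-step rabbit erythrocyte hemolysis with and without Salp20 (6.25 µg/mL of undiluted serum). Read at 50 and 60 minutes with it and at 30 and 40 without, against matching normal pools. Use each condition's healthy mean plus three standard deviations as its cutoff, omitting outliers. For support, titrate ELISA properdin at zero and 0.5–4 µg/mL alongside typed references.

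Classify the children's sera as inhibited if active only with Salp20, dependent if active only without it, and independent if active in both.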